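Dear colleague,

Seeing few colonies from a Candida mutant that cannot make trehalose, you might blame the stress being tested. But these yeast also die in the saline used to dilute them, probably from osmotic shock. Even the "untreated" sample has undergone something, which is true of any control that must be handled. That brings me to your plan.

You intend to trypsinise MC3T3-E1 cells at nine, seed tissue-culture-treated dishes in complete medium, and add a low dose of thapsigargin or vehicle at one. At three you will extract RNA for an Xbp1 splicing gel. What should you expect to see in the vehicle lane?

Your control will also be fresh from a procedure, and cells can register procedures as stress. Replating stands where dilution stood, except that it adds signal instead of removing colonies. Expect a clear spliced band. You might wrongly judge the culture unhealthy, and the drug's induction will probably look too small.

In this line, passage-induced splicing peaks about 6 hours after plating, just when you harvest. It tracks spreading, and omitting trypsin won't prevent it. Subtraction is unreliable too, because splicing can saturate. Please seed at least 24 hours before dosing, by which time the baseline has recovered. Keep the dishes subconfluent, and report the vehicle's spliced fraction as well as the fold change.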